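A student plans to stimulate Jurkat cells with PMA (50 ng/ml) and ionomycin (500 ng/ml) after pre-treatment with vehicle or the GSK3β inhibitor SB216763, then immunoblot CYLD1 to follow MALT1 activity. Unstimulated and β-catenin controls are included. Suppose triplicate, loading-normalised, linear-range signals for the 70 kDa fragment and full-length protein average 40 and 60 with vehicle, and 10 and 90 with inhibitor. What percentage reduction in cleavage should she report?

The cleaved fraction is 40/(40 + 60), or 40%, with vehicle and 10/(10 + 90), or 10%, with inhibitor.

That calculation assumes the two bands give comparable signal per molecule. The fragment could transfer or persist differently from full-length CYLD, and such a bias would not cancel exactly in a fraction. Here, though, the fragment falls by 30 units while full-length protein rises by 30, leaving the total unchanged, which argues against much bias. Comparing the fragment alone between treatments cancels any constant detection difference and gives the same fourfold fall.

Basal cleavage would not cancel either, but it is usually slight in resting Jurkat cells. An illustrative background of 2% in both conditions would only move the reduction in induced cleavage to about 79%, and her unstimulated lanes will show whether that adjustment is worthwhile.

She should report a 75% reduction in CYLD cleavage relative to vehicle, calculated as (40 − 10)/40, with the cleaved fraction falling from 40% to 10%, or 30 percentage points. This is consistent with reduced MALT1 activity in the treated cells.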